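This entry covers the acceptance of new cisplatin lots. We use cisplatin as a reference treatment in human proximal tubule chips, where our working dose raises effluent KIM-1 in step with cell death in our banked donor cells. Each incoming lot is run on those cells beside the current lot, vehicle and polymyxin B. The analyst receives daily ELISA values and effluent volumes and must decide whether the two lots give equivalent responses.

KIM-1 release depends on expression and regulated shedding, so it follows some kinds of injury and misses others. That matters when an uncharacterized compound gives a flat result, which polymyxin B cannot validate. Cisplatin is already known to raise the marker in these cells at this dose, so the routine effluent comparison is sufficient.

1. Fix the acceptable range for the ratio between lots before viewing the data. This keeps the result from influencing the criterion.
2. Confirm that polymyxin B and the current lot both exceed vehicle. This shows that the cells and ELISA are behaving normally.
3. Multiply each day's concentration by its volume and total the amounts for each chip. This accounts for differences in pump output.
4. Calculate the ratio of new-lot to current-lot release, with a confidence interval based on chip totals. Daily samples from one chip are not independent.
5. Accept the lot if the whole interval lies within the range. If the interval is too wide to decide, add chips, because a nonsignificant difference does not demonstrate equivalence.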